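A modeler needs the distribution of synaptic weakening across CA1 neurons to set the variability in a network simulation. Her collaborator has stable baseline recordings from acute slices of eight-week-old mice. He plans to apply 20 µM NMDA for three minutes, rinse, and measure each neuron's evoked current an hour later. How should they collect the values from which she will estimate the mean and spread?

The observed distribution is proportional to the true distribution multiplied by each cell's probability of remaining recordable. Rinsing leaves a bath NMDA fraction of exp(−flow × time/volume), and tissue clears more slowly. Residual agonist probably sustains current as depolarization relieves magnesium block. Some neurons never repolarize, potentially distorting both mean and spread.

Therefore, end induction by blocking the receptors. Immediately after NMDA, perfuse 100 µM APV for five minutes, with 1.3 mM magnesium and 1 mM ascorbate in all bath solutions. Depression still develops. Since the reduction in losses is unmeasured, count unrecovered cells before fitting.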